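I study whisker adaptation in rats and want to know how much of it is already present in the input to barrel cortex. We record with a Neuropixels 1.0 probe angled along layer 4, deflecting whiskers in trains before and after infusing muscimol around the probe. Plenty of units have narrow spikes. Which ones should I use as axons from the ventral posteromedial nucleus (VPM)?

Choose units that have a slow, spatially broad second peak and still fire when the cortex around them is almost silent, then verify them by inactivating VPM. Narrowness alone would admit interneurons. Demanding a preserved rate could exclude the axons, since cortical muscimol can take away roughly 80% of their spikes.

To see the peak, keep faint or messy clusters and average the raw spike band over the whole probe, with at most 50,000 spikes each. Align channel sampling times and limit the scale to about 5 µV. The late component should exceed 1 ms and 10 channels.

For units with steady waveforms, compute post-infusion rate divided by pre-infusion rate. An axon might retain a fifth while adjacent cells retain a few percent at most, though neither figure is a cutoff. Set aside units whose shape and firing disagree.

Those expectations come from mouse visual cortex, and findings elsewhere are inconsistent. Test them in your rats with tetrodotoxin in VPM, which should eliminate the surviving activity. The mouse dose, 100 nL at 100 µM, may need adjusting.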